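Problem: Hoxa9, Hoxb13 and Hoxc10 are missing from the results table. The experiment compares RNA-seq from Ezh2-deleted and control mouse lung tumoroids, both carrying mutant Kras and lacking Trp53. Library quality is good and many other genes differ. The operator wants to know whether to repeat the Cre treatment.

Such tables arise when Hox genes are silent in both genotypes and get filtered out. Although deletion activates them in monolayers, null lung tumoroids keep H3K27me3 at these promoters. Check the unfiltered counts, and report the genes as unexpressed if counts are near zero. Repeat Cre only if EZH2 and global H3K27me3 blots indicate incomplete deletion. Look for the response among lineage genes that lose the mark, starting with Foxp2. This behavior is known from one model, so confirm it in your cultures by ChIP-qPCR at Hox and Foxp2 promoters.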